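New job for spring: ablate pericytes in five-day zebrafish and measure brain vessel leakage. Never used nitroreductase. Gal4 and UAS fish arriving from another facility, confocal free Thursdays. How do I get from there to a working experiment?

Plan to ablate from 3 to 5 dpf, then inject a fluorescent tracer and image live. Crosses set up on Friday evening give Saturday embryos, ready for drug on Tuesday and the confocal on Thursday. Check that your animal approval covers this, as 5 dpf is a common regulatory threshold.

Ask the sending facility now about the fish's age, the driver (usually pdgfrb) and the nitroreductase version. Quarantine and raising a generation can take three months or more. Once they're breeding, select parents giving bright, even expression, because UAS lines often silence. A vessel reporter such as kdrl:GFP is worth crossing in.

Spend the first two Thursdays establishing ablation. For the original enzyme, try 5 and 10 mM metronidazole in 0.2% DMSO, made fresh daily and protected from light. For NTR 2.0, try 0.1 to 1 mM. Count brain pericytes, aiming for at least 80% loss with normal circulation and no edema. If killing is poor or larvae look sick, try about 2 mM ronidazole. Include vehicle-treated carriers and drug-treated siblings lacking nitroreductase.

Meanwhile, practice injecting spare larvae, as this is the hardest part. Under tricaine, deliver 1 to 2 nL of 10 mg/mL fluorescent dextran into the cardinal vein. A far-red 10 kDa tracer is a good start, while 70 kDa reports larger breaches. Mount dorsal side toward the objective in 1% low-melting agarose and image the same midbrain volume at 30 and 60 minutes with fixed settings. Measure parenchymal intensity relative to the vessel lumen, blind, in 10 to 15 larvae per group across three clutches. A needle wound to the brain makes a simple positive control.

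Record blood flow and vessel diameter too, since pdgfrb also drives expression outside brain pericytes and poor circulation distorts tracer measurements. Pericyte loss may cause little leakage this early, so verified ablation and that positive control are what will make a negative result believable.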